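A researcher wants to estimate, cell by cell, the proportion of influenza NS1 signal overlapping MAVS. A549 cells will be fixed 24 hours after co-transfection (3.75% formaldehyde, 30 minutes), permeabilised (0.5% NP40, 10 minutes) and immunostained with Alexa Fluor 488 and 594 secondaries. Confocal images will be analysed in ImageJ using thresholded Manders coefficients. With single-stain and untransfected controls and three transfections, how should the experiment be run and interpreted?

I picture an A549 cell taking up the plasmids. Over the next hours, MAVS collects on its mitochondria, while NS1 spreads through the cytoplasm and often accumulates in the nucleus. Excess MAVS can signal spontaneously, cluster mitochondria and eventually trigger death. A rounded cell would squeeze both signals together, but at 24 hours with modest expression I expect plenty of flat cells with intact nuclei, which I can select by preset criteria.

Formaldehyde then immobilises the proteins within minutes. NP40 could strip MAVS from unfixed membranes, but after 30 minutes of crosslinking, most should stay put. Extraction would need to be substantial and selective to distort the proportion, and a retained mitochondrial pattern would reassure me.

Could the software determine the answer? Manders coefficients are simple intensity ratios, so programs using the same definition, pixels and thresholds should agree. Threshold choices can shift the value, but stating the formula and modestly varying the cutoffs handles that. I see no reason to distrust ImageJ.

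I would run the experiment as planned, collecting sequential, unsaturated confocal stacks with fixed settings. Single stains check bleed-through, and untransfected cells establish background, remembering that an anti-MAVS antibody also detects native protein. I'd outline each co-expressing cell, including its nucleus, and apply one threshold rule throughout. For each cell, I'd divide the above-threshold NS1 intensity in MAVS-positive pixels by all above-threshold NS1 intensity, then summarise the cells within each of the three transfections.

A value of 0.3 would mean that about 30% of detected NS1 signal lies in MAVS-positive regions. Nuclear NS1 will legitimately lower that value, while diffuse cytoplasmic NS1 gives some chance overlap, which I can estimate by shifting one channel within the cytoplasm. The result measures shared location at a resolution of a few hundred nanometres and doesn't establish binding.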